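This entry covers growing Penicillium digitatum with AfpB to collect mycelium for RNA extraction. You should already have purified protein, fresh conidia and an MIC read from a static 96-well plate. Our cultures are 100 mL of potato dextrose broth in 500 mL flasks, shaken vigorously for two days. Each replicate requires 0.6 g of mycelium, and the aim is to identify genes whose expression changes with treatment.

1. For acute responses, treat pregrown mycelium briefly, which preserves biomass. For continuous exposure, dose at inoculation and continue below.
2. Pilot twofold steps from MIC/16 to MIC/1,000 under final flask conditions, with untreated controls. Around MIC/60 can abolish growth and MIC/130 can remove about 95%, despite richer medium and heavier inoculation.
3. Weigh the harvests and extend the series until partial growth is reproducible, since those fractions rest on limited evidence.
4. Divide 0.6 g by the treated yield per flask, rounding up, to count flasks. If nothing grows, lower the dose, because extra flasks cannot help.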